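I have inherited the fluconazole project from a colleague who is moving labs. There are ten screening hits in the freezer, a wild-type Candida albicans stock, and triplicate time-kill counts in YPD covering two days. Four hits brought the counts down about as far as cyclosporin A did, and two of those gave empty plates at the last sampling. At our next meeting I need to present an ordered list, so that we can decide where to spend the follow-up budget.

The tempting move is to fit slopes, divide by the cyclosporin slope and sort. I could finish that today, but it would reward speed when we want killing that lasts. With fluconazole, cyclosporin can produce an impressive first day and a growing culture by 72 h. Any of my four apparent leaders might do likewise. Even the empty plates only mean that survivors, if present, were too few to detect.

So I need day-three viable counts for all ten hits, and I'll get them this way.

1. I'll check that our stock is tolerant, with a fluconazole MIC that rises more than twofold between 24 and 72 h. Otherwise the exercise may reveal little.
2. I'll set up triplicates near 10⁵ CFU/ml, with drug-free and single-agent controls. Fluconazole plus cyclosporin will mark early killing, and fluconazole plus brefeldin A will mark sustained killing. The basis for that contrast is small, so running both tests it in our hands.
3. I'll sample everything at 0, 24, 48 and 72 h, wash away the drugs and plate on plain agar medium. Each sample gets a full dilution series and a 100 µl undiluted plate, which sets the floor at 10 CFU/ml.
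4. I'll order the hits by log₁₀(starting CFU) − log₁₀(72 h CFU), drawing the fungicidal line at three.
5. I'll show the 24 h drop separately, and calculate rebound as log₁₀(72 h CFU) − log₁₀(lowest CFU). A rise within triplicate scatter won't convince me.
6. I'll list hits below the floor as equals, then try lower doses or more plated volume. If moving counts could reshuffle the list, I'll keep going.
7. I'll confirm the top hits in three-day dose matrices, spotting 2 µl of each resuspended well onto drug-free agar and allowing 24–48 h for recovery.

At the meeting, I'll explain that even the winner could fail in animals, for instance through poor bioavailability.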